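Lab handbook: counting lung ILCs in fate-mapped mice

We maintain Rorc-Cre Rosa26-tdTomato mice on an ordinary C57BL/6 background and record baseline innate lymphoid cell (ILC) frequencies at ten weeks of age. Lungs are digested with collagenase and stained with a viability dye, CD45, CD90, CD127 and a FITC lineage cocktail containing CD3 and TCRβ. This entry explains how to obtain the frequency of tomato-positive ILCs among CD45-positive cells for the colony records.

1. Add CD5, preferably in its own channel. αβ T cells are also tomato-positive, vastly outnumber ILCs and can lower CD3 and TCRβ together. They may fill roughly 40–80% of the usual gate, but they keep CD5.
2. Gate live, single, CD45-positive, lineage-negative, CD3-negative, TCRβ-negative, tomato-positive cells. Treat these as candidates, since even CD90 and CD127 are shared with T cells.
3. Plot CD5 and keep the negative cells. Place the boundary with a fluorescence-minus-one control, which shows background, and the sample's T cells, which show true staining.
4. Multiply the apparent frequency by (1 − f), where f is the gate's CD5-positive fraction. Measure f in every lung, because it varies and the rough range above rests on little evidence.
5. File the CD5 plot with the result so others can judge it. Label older records without CD5 by their markers, noting that they may include many T cells.
6. Stain RORγt before calling the cells ILC3s, because tomato also marks past expression.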